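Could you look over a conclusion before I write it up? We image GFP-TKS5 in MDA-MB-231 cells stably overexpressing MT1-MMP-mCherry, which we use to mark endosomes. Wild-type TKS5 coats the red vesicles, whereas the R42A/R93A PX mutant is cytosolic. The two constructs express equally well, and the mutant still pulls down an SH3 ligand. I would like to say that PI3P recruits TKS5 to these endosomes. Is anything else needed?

Yes, because your mutant removes two separable functions. R42A abolishes detectable phosphoinositide binding, yet largely preserves MT1-MMP association and endosomal recruitment. R93A largely preserves lipid binding, yet abolishes the other two. Combining them makes a modest lipid contribution look essential. Your expression and SH3 controls cannot reveal this, since neither tests what the PX domain associates with.

1. Make R42A and R93A separately, in both full-length TKS5 and the isolated PX domain.
2. Test each for lipid binding and for co-immunoprecipitation with MT1-MMP, alongside wild type and the double mutant. This matters most, because your marker is itself a recruiter. A mutant that loses one activity and keeps the other is also unlikely to be grossly misfolded.
3. Segment the endosomes and measure GFP intensity inside them, comparing cells with similar TKS5 expression. Match MT1-MMP levels too, since an excess drives recruitment. Expect a slight drop with R42A, which scoring cells as punctate or diffuse could miss.
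4. Film wild-type TKS5 while adding the VPS34 inhibitor SAR405 at 6 µM, which depletes endosomal PI3P within 15 minutes. TKS5 at invadopodia relies on another lipid and should stay in place.
5. Remove endogenous MT1-MMP, then compare recruitment by full-length MT1-MMP and a version lacking its cytosolic tail. Any endogenous protein left behind can make a complete tail requirement look slight.

If R42A and SAR405 each weaken recruitment, while R93A and tail deletion abolish it, write that recruitment requires MT1-MMP association and is assisted by PI3P. For now, you can say only that it requires an intact PX domain.

Keep the claim to your overexpressing cells, as lipids could matter more at endogenous MT1-MMP levels. Lipid strips can also miss residual binding to bilayers, which liposomes would let you check. Avoid claiming direct binding to MT1-MMP, because the association may be indirect.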